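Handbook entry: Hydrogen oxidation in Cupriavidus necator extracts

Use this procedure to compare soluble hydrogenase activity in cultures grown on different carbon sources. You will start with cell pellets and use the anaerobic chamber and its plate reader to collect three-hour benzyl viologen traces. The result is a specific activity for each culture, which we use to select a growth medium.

The color develops as hydrogenase transfers electrons from each H₂ to two viologen molecules. The slope therefore reflects only working enzyme, and untreated lysate may fade early even in the chamber. Steps 1 and 2 matter most.

1. Wash a 5 mL desalting column with 25 mL of anoxic buffer, apply 0.5 mL of cleared lysate, and elute in about 2.5 mL. This probably strips out small inhibitors or leftover oxygen.
2. Measure the eluted protein and adjust it to 0.5 mg/mL with 2.5 mM reduced glutathione to prolong activity. Make the stock fresh, because the oxidized form depresses rates.
3. Combine one part extract with ten parts H₂-equilibrated buffer at 30°C, giving 1 mM benzyl viologen. Follow 545 nm for about 200 minutes to capture any lag.
4. Report blank-corrected rates for the opening half hour, the steepest half hour, and minutes 120–150, so that both speed and persistence are visible.
5. Compare raw, desalted, and fully treated samples of one lysate. A roughly twofold gain is plausible in cyanobacterial extracts, but it needs confirming in Cupriavidus.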